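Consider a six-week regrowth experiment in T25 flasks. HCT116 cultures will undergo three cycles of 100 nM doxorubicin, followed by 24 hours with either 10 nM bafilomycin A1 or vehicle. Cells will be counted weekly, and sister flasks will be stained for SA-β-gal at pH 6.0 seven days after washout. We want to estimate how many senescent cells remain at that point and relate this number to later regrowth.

Count large, arrested cells independently of their color before interpreting the stain. The reason follows from how a blue count is produced. Ignoring background,

B = N × s,

where B is the number of blue cells, N is the number of senescent cells, and s is their probability of staining. Comparing arms gives

B(pulsed)/B(vehicle) = [N(pulsed)/N(vehicle)] × [s(pulsed)/s(vehicle)].

The blue ratio measures persistence only if s is unchanged. That cannot be assumed here. The pulse leaves staining almost absent at day seven, yet enlarged, polyploid cells persist, p21 is elevated, and cultures regrow after a delay. Whether s collapses or cells partly exit senescence is unresolved, but neither amounts to their removal.

N therefore needs separate evidence. In both arms, pair staining with counts and EdU at washout and day seven, and measure DNA content with propidium iodide. Approximate N as total cells multiplied by the enlarged, p21-positive, EdU-negative fraction, using untreated thresholds. This estimate is of untested accuracy.

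If large, arrested cells persist and stain only in vehicle flasks, discard the SA-β-gal requirement and compare regrowth against this provisional count.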